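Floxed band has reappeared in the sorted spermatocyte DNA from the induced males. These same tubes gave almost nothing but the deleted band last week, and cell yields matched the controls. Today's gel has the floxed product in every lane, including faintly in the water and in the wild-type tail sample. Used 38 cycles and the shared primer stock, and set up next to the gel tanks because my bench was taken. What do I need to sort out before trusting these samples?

This is almost certainly PCR contamination, probably amplicon from the gel area, since neither water nor wild-type DNA can give a floxed product. Your samples are probably fine, provided the tubes weren't contaminated while open.

- Set up at a bleached bench away from gels, with clean pipettes, filter tips, and fresh primers, water and mix.
- Use 30 to 32 cycles, including several water blanks, wild-type DNA and a floxed control added last.
- Test the shared primers in a separate blank, and warn the other users.
- Run untouched DNA alongside the opened tubes if you can, including the opened wild-type sample.

Clean blanks and last week's pattern mean you can carry on. If the band persists in the opened tubes, re-extract from spare cells or use primers outside the old amplicon.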